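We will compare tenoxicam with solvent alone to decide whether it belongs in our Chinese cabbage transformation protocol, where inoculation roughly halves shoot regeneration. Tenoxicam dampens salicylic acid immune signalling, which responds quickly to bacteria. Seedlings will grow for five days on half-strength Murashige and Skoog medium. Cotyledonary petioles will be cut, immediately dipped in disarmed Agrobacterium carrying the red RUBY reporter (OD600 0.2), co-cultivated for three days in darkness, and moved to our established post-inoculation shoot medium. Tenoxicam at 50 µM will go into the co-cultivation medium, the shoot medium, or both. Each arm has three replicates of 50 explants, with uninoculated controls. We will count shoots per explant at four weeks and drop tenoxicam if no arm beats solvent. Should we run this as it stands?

The decision rule treats a negative result as grounds for dropping tenoxicam, so the design must be able to detect a benefit and must give the drug a fair chance to act.

Replication is adequate for a large effect. If, for illustration, inoculation lowers the regenerating fraction from 60% to 30%, then 150 explants per arm give a standard error on a difference of about five or six percentage points, before plate variation. A substantial rescue should be visible. The solvent comparison accounts for the vehicle, while uninoculated controls help separate rescue from direct effects on growth. Total shoot number does not measure transformation, but it does measure the regeneration loss at issue, and RUBY makes transformed shoots visible on the same plates.

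Timing is less secure. The explants are wounded and meet bacteria at almost the same moment. Recognition begins within minutes, and salicylic acid signalling can develop over the following hours. At the dip, the tissue contains no tenoxicam in any arm, because the earliest exposure comes from the co-cultivation medium.

Uptake must therefore race the response. With an effective diffusion coefficient of roughly 10⁻¹⁰ square metres per second, a small molecule needs on the order of an hour or a few hours to cross a millimetre of tissue. Cells at the cut face will receive it sooner, but they also meet the bacteria first, and the drug must still enter them and take effect. Inhibition is thus expected to build no faster than the response it is meant to prevent. Addition to the shoot medium comes three days later still.

Late exposure could work if the damage requires sustained signalling. If the early response commits cells to defence or death, however, all three arms could fail even though tenoxicam is useful. They share the same gap, so their agreement would not resolve it. The five days of seedling growth offer a way to load the tissue beforehand without changing the cutting or dipping.

The experiment should therefore be run with one added arm, in which seedlings grow on 50 µM tenoxicam and exposure continues through co-cultivation, with matching solvent and uninoculated controls. Tenoxicam should be dropped only if this pretreated arm also fails to beat solvent.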